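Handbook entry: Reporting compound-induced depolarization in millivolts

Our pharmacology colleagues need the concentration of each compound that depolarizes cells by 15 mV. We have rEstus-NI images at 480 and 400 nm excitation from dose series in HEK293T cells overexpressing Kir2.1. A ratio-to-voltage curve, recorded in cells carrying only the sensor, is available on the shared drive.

1. Set the stored curve aside. Kir2.1 shrinks the sensor's response and moves its midpoint positive, distorting ratios and hence the reported concentrations. Suppression occurs even without ion flow.
2. Clamp cells with assay-matched Kir2.1 expression from −120 to +80 mV and fit ratio against voltage with a sigmoid, because distortion depends on channel abundance.
3. Convert ratios with this curve, then interpolate the concentration giving 15 mV.
4. If the curve is nearly flat, conversion is unreliable. Repeat the assay and calibration with the more resistant rEstus-NI A79W.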